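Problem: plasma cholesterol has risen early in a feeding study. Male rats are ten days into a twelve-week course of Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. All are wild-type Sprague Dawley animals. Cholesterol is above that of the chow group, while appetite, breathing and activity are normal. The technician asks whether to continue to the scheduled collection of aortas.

Continue as scheduled. This recipe becomes dangerous when lipoprotein clearance is badly impaired, as in rats that lack ApoE or carry human ApoE2. An entire knockout group can die abruptly within two weeks, apparently of pulmonary edema. Long experiments in those genotypes call for chow, or a gentler diet first tested for survival in the same line.

These animals are wild type and have working ApoE, so that cause is absent. Such rats generally tolerate the formula for months, and higher cholesterol is its intended effect. There is no reason to reduce the fat or pause for a survival pilot. Outcomes do vary between laboratories, so confirm tolerance through your normal welfare checks and planned blood samples.

At collection, cut ten frozen sections about 180 µm apart through the aortic valve and stain with Oil Red O. Divide stained plaque area by root area, multiply by 100, and average within each rat before comparing with the chow group. Expect little plaque, because normal rats resist atherosclerosis.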